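An immunologist would expect beads against CD66b, a granulocyte marker, to deliver granulocytes. From the blood of patients with sepsis, they can deliver monocytic cells as well, and a purity test using CD66b passes both. A label taken into new conditions may have additional carriers, and checking the same label again won't reveal them.

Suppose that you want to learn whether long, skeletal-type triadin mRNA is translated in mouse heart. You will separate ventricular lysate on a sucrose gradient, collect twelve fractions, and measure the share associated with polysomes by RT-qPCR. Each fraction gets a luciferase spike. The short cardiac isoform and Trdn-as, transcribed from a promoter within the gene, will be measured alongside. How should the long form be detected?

Whichever junction you choose will define the population, and anything else containing it will lend that population its own behaviour. A distal junction acts as CD66b does. It also captures a non-coding sense RNA, made from the Trdn-as promoter, that splices an unannotated first exon onto the host's 3′ exons. If this RNA stays in the light fractions, you could wrongly declare the long mRNA translationally repressed. Sequencing the amplicon only rechecks the same label, so exclude the extra RNA by design.

1. Map the internal promoter, and treat every exon after it as shared.
2. Anchor the forward primer upstream, around exon 8, outside the cardiac-specific end.
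3. Amplify across the splice into skeletal-specific exons 9–10, and use this pair for every fraction.
4. Use long-range PCR before assigning the signal to full-length TRISK95 rather than an intermediate isoform.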